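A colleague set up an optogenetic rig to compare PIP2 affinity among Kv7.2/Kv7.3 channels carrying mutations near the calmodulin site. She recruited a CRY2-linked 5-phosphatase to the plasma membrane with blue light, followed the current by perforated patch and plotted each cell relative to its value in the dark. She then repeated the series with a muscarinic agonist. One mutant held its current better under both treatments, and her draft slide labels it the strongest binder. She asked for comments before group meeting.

The recordings justify the label "less sensitive to depletion," but the affinity could lie in either direction. A Kv7 mutant can outlast wild type under a phosphatase and under receptor stimulation while needing more PIP2 to work. If lipid both reaches and leaves the channel slowly, any brief depletion could mislead, whether light or an agonist triggers it. Plotting relative to the dark value also conceals the telltale shortage of resting current.

First, she should reopen the files and compare the dark currents in pA/pF. She should then transfect every construct with and without PIP5K to increase PIP2, using the same channel DNA amounts and subunit ratio, and measure density at a fully activating voltage such as +40 mV. This comparison matters most, and shifts in activation midpoint cannot stand in for it.

Next, she should calculate F, the mean density with the kinase divided by the mean without it. Only channels of the same subunit composition should be compared, and differences that bootstrapping cannot resolve count as ties.

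She also needs a surface expression measurement and, ideally, a pore mutant control. Normal surface levels with a weak current that PIP5K brings up to the wild-type level point to a greater need for PIP2. Mutants that improve only partway belong on another list, as trafficking, coupling or conduction may be impaired.

Finally, in separate cells, she should record a baseline, deliver a fixed light pulse and follow recovery in darkness, noting both half-times. Recovery here also depends on the enzyme leaving the membrane. High F with quick decay supports weaker apparent affinity, and low F with robust resting current and slow decay supports stronger. High F with both phases slowed suggests greater need plus changed kinetics. These times yield no binding constant.

Slow lipid movement is still a hypothesis built on very few mutants, and rescue cannot tell binding from gating. Applying graded diC8-PIP2 to excised patches would test her final order.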